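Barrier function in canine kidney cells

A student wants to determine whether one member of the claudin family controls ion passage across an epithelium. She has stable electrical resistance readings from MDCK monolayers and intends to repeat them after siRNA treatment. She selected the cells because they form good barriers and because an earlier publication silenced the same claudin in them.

Her only evidence that these cells make this claudin is one publication. Normalized knockdown data can look convincing even when the starting transcript is almost absent. She should obtain untreated MDCK profiles from several unrelated RNA-seq studies and express the claudin as parts per million of the protein-coding total. Consistent values below about one, with TBP clearly detected, mean it is probably unexpressed and she should seek another model. Because stocks differ, her own monolayers have the final say. Silencing should wait until raw qPCR Cts and a validated antibody show clear expression.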